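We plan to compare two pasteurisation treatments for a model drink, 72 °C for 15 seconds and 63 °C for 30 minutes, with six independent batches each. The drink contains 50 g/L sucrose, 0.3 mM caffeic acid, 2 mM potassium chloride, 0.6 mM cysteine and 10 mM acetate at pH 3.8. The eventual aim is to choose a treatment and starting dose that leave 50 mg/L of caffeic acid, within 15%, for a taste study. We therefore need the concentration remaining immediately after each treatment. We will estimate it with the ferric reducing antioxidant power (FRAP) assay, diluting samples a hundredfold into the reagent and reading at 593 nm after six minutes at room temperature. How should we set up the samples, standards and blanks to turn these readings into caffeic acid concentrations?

My first thought is to use caffeic acid standards in the drink matrix and subtract a blank without caffeic acid. But FRAP measures reducing power, so I need to consider what else responds.

Potassium chloride and acetate do not reduce the reagent. Sucrose might hydrolyse slightly, but its sugars barely react in cold acid, and hundredfold dilution makes the drink's pH unimportant.

Cysteine is harder to dismiss. It is present at 0.6/0.3 = 2 times the caffeic acid concentration and reduces ferric iron, although sluggishly in FRAP. Dilution preserves that ratio, and the two treatments could leave different amounts of it.

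Could I subtract a heated blank containing cysteine? Only if cysteine behaved the same with and without caffeic acid. However, oxidised caffeic acid forms a quinone, which cysteine can reduce back or trap as an adduct. The blank would miss that consumption. Blocking the thiol before assay would not fully help either, because the adducts retain a reducing catechol group. Caffeic acid could therefore disappear with little loss of signal. At pH 3.8 oxidation may be slight, but assuming so would prejudge the measurement.

Is the tolerance generous enough? You start at 0.3 mmol/L × 180 mg/mmol = 54 mg/L, and your lower limit is 50 × 0.85 = 42.5 mg/L. I cannot be sure FRAP would reveal a fall below that.

I would therefore measure caffeic acid by reversed-phase HPLC near 325 nm, since no arrangement of FRAP blanks reliably makes it specific. Sample every batch before and immediately after treatment, using fresh matrix standards spanning about 10 to 70 mg/L and a caffeic-acid-free blank. Chill and acidify samples for prompt analysis, and confirm that the parent peak is resolved from products in heated drink.

I tentatively expect modest losses under both treatments, but I am confident that FRAP alone cannot establish your dose.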